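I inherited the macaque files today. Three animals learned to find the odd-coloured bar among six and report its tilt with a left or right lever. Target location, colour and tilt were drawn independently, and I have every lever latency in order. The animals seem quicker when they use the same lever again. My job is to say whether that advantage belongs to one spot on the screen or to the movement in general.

My instinct is to pair each trial with the last, but that only tests the newest memory. A response can help solely at its own location one trial later, yet help elsewhere after two or more. The evidence for that is slim and comes from humans, so I need to measure it in these animals.

I'll build lags 1 to 8 before dropping errors, or the counting will slip. R_k will be +0.5 when the lever matches the one k trials ago and −0.5 otherwise, and C_k will do the same for colour. P_k will say whether the current target's spot then held a target, a distractor or nothing. I also need d_k, the distance between the targets.

Next I'll regress latency on R_k, P_k, their interaction and C_k, with all lags in one mixed model and effects varying by animal. I'll plot switch minus repeat against lag for each position category, with confidence intervals.

The decisive quantity is the benefit at changed locations. I'm fixing lags 2 to 5 as my older window now. I'll test lag one, the window average and their difference. I can only write "strictly local" if both estimates rule out a meaningful benefit, and three animals may leave that unresolved.

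Could the answer lie between local and general? I'll replace the response terms with H = Σ R_k λ^(k−1) g(d_k), where λ is retention between zero and one. The candidates are g = 1 everywhere, g = 1 at zero distance and 0 elsewhere, and g = exp(−d/σ). I'll estimate λ and σ by maximum likelihood per animal and compare AIC.

Finally, I'll predict held-out blocks, expecting the advantage over a no-history model to shrink, and overlay predicted and observed lag profiles. A graded winner could still give too much transfer early and too little later.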